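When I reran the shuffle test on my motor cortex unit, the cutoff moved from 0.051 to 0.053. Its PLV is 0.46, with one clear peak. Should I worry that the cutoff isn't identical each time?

No, that small change is expected. The cutoff is estimated from a random set of shuffles, so it moves a little whenever you draw a new set. Your PLV of 0.46 is roughly nine times either value, and with one clear peak it is a good summary of the locking. The unit passes comfortably both times.

A few habits make the result easier to reproduce and report:

- Fix and record the random seed if you want the same cutoff on every run.
- Use about 1,000 shuffles for routine testing. Going to 10,000 cuts the wobble roughly threefold, which is mainly useful for units close to the cutoff.
- Calculate the p value as (b + 1)/(N + 1), where b is the number of shuffles that match or exceed the observed PLV and N is the total. If none of 1,000 does, that gives about 0.001.

Expect the cutoff to differ more between units, because chance PLV is higher when there are fewer spikes, so give each unit its own shuffle test. For this one, keep the result you have, report the PLV with its spike count and the number of shuffles, and move on.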